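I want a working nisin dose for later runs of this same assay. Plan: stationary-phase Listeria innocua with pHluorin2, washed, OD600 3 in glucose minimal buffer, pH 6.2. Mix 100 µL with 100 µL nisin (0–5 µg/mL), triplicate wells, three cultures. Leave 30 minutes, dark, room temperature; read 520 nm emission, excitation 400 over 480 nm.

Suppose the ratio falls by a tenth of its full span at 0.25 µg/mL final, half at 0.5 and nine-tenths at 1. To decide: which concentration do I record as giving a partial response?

Let's follow the nisin first. Mixing equal volumes halves it, so we cover 0–2.5 µg/mL final, with cells at OD600 1.5. Some sticks to plastic, some stays on cell walls, and the rest reaches lipid II and forms pores. Little should decompose in half an hour at pH 6.2. Adsorption could shift the curve noticeably, but our nominal dose already includes that loss, provided we keep the same plastics and cell density.

Next we follow the signal. Pores let the cytoplasm approach pH 6.2, lowering the 400/480 ratio. The pHluorin2 is too large to escape through them, and any released by lysis would report the same buffer pH. Intact cells keep their high ratio, so a half response could mean half the cells collapsed or all were partly affected. Either is a partial response.

Could we be reading while the ratio is still falling? Pore formation and pH equilibration take seconds to minutes, so most change should be over. To displace our choice, drift would have to move the curve roughly twofold, and later runs use the same 30 minutes anyway.

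We record 0.5 µg/mL final, made by adding 100 µL of 1 µg/mL nisin to 100 µL of OD600 3 cells, as giving about half the full response at 30 minutes.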